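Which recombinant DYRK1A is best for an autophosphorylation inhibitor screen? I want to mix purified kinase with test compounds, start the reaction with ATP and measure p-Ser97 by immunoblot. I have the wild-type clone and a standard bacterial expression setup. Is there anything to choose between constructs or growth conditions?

Both choices are decisive. Use the activation-loop phosphomimetic Y319E or Y319D, express it in E. coli at about 6 °C for 24 hours, and keep it chilled throughout purification.

Ordinary preparations have already modified Ser97 while folding and will not repeat this after phosphatase treatment. Cold expression lowers the baseline, but wild type then gains nothing with ATP, probably because cold also suppresses a prerequisite tyrosine phosphorylation. The mutation imitates that event. Avoid putting it at Tyr321, where it causes aggregation. Before screening, run both proteins with and without ATP to confirm that only the mutant gains p-Ser97.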